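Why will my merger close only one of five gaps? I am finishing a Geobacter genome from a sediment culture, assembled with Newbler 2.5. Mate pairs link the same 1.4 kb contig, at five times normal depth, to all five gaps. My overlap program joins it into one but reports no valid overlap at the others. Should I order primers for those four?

Try local BLASTN alignments first. That contig probably combines five repeat copies, with tips belonging to the locus that closed. Elsewhere, the match would stop before the contig ends, which a strict merger rejects.

Keep correctly oriented overlaps above roughly 95% identity that extend into the gap, despite those unmatched tips. Check whether the tips match the closed gap's flanks, as this supports the explanation. At each remaining gap, discard the disagreeing tips in favour of the unique flanking sequence, then merge. Include each overlap only once, since simply concatenating would duplicate it.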